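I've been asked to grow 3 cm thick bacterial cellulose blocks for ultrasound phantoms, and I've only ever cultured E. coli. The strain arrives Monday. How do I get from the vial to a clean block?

Grow it as a static pellicle, and allow about eight weeks. Unfed cultures often stall around 1 cm, so reaching 3 cm takes daily feeding and a mesh anchor. Otherwise, feeds can submerge the pellicle and give you a stack of loose sheets. Assuming your strain is Komagataeibacter:

1. Make HS medium with 20 g glucose, 5 g peptone, 5 g yeast extract, 2.7 g disodium phosphate and 1.15 g citric acid per litre, at pH 6. Autoclave the glucose separately.
2. Revive on HS agar at 28 to 30°C for three to five days.
3. Grow several colonies in static broth. Choose the best pellicle former, shake its cells loose and freeze glycerol stocks.
4. Fix stainless steel mesh level, 4 cm up, in several tall vessels with breathable covers, and autoclave. Use openings near 1 mm: much finer won't grip, and coarser loses more at harvest. Fill just to the mesh with medium inoculated at 5 to 10%, so the pellicle grows into it. Leave them unshaken.
5. Once it forms, add about 10 mL of medium per 100 cm² daily from above, expecting just under 1 mm of growth a day. Strains may differ, so watch for liquid gaps. If they appear, check attachment, then feed less if medium keeps pooling.
6. Peel off slightly oversize and treat with 0.1 M sodium hydroxide at 80°C for two hours, repeating until white throughout. Rinse for a week or more, until a spare block's core is neutral.
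7. Degas under water in a vacuum chamber, since bubbles cast acoustic shadows. Autoclave and refrigerate submerged, never letting it dry or freeze.

If growth stalls, stack thinner pellicles under water, though the joins may echo. For a uniform phantom, set blended cellulose in 2% agar.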